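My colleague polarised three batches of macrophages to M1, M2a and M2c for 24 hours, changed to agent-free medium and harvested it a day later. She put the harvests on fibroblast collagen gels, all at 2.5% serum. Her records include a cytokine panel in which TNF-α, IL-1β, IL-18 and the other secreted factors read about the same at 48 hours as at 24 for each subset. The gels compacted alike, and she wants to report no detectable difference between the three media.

Her reading is sound. Harvesting after a medium change misleads when M1 cells release their distinguishing cytokines on the first day and then stop, so that the change discards them. That would call for rebuilding the first day's secretions from recombinant factors without the polarising agents. Here, however, the panel shows that the second harvest held the same concentrations as the first, so the gels received those signals. She should keep her protocol and report no detectable difference in compaction under these conditions, giving the variation between batches.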